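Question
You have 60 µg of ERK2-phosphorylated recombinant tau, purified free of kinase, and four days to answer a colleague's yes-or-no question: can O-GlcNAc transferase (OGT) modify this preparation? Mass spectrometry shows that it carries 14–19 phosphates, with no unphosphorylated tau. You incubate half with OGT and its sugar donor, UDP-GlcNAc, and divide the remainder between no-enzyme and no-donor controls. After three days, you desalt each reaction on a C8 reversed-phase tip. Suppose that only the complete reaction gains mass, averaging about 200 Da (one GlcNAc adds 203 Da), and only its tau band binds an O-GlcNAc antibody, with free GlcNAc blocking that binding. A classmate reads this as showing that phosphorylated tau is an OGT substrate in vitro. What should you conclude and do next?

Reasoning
Let's see whether anything besides sugar transfer onto phosphorylated tau could give both observations. The mass alone is a little ambiguous, because tau carrying 14–19 phosphates spans about 400 Da, and two or three additional phosphates would move the average by roughly the observed amount. But the kinase has been removed and no ATP is supplied. Selective recovery on the C8 tip or salt adducts might also shift an average, yet the controls went through the same desalting, and neither effect would create an O-GlcNAc epitope.

Could the antibody be misleading us? Such antibodies can cross-react, and competition by free GlcNAc shows only that binding uses the sugar-recognition site. Here, though, the same tau is negative when either enzyme or donor is omitted. OGT can modify itself, but the usual full-length enzyme runs well above tau, and its modification wouldn't increase tau's mass. Noncovalently bound donor is the wrong mass and shouldn't survive a denaturing gel. The two methods cover each other's weaknesses well.

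The more interesting possibility is that OGT used only an unphosphorylated subpopulation. Mass spectrometry found none, and a trace below detection couldn't plausibly account for an average gain of about one sugar per molecule. Might a contaminating phosphatase have generated that population over three days? Stripping the phosphates would remove more than 1,100 Da, and should also lighten tau in the no-donor control. Arriving at a net gain of 200 Da would take a contrived amount of compensating glycosylation.

The long incubation does mean that tau could be a slow substrate. We also don't know which sites were modified, whether every molecule received a sugar, or whether phosphorylation helps or hinders. Your colleague asked none of those things, however, and your classmate hasn't claimed them, so they give no reason to spend the last day on another experiment.

I'm very confident that your classmate is right. Send your colleague the spectra and blot today and say yes, OGT modifies this ERK2-phosphorylated tau in vitro, adding about one GlcNAc per molecule on average under these conditions.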